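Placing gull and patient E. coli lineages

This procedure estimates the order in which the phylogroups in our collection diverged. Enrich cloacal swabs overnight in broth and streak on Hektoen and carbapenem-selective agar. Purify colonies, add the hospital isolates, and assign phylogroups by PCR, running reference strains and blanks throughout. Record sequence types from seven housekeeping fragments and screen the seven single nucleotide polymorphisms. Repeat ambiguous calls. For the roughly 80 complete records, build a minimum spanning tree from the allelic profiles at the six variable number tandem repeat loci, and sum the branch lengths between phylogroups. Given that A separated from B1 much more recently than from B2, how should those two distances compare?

What do these branch lengths actually respond to? As I read the procedure, the tree uses only the six tandem repeat loci, so each edge counts loci with different alleles, from zero to six. The housekeeping sequences and SNPs label the isolates but contribute nothing to those lengths.

My main concern is that repeats change too quickly for this timescale. To preserve the order of divergence, a useful share of the loci would have to remain unchanged since A and B1 separated. Yet these markers are chosen to distinguish close relatives, often within one sequence type, while phylogroups are vastly older. Most informative loci will have changed repeatedly, and some will have returned to the same length by chance. A against B1 and A against B2 should therefore both be near the mismatch ceiling, with the remaining matches saying little about ancestry. If the two splits were equally old, I would expect much the same picture.

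Could summing branches recover the lost depth? I don't see how. A minimum spanning tree connects sampled isolates by their shortest available links, without reconstructing ancestors. One chance match can decide where an entire group attaches, and the path grows with the number of isolates it passes through. With about 80 records and only six loci, there will be many tied links, so the sum can change considerably with sampling and tie-breaking. Reference strains and repeated calls would confirm the alleles without exposing this.

I would therefore not expect A to B1 to be reliably shorter than A to B2. The direct distances should be similarly saturated, and the summed paths could fall in either order without indicating divergence time. I would estimate the order from the concatenated housekeeping sequences, using a likelihood tree rooted with an outgroup such as Escherichia fergusonii and checking for recombination, or preferably from core genomes. The repeats remain useful for comparing closely related gull and patient isolates.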